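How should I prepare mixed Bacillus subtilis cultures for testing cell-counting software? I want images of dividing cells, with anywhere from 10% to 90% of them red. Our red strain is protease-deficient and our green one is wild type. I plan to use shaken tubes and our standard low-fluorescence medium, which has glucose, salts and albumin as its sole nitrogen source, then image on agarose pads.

Best answer: Changing your colour ratio also changes how many cells make the enzyme that feeds the tube. As contributors become scarce, total growth can plunge, probably because their neighbours eat the nutrients that would have produced more contributors.

Your red cells depend on green cells to digest albumin. Grown together, the reddest mixtures could give you starved cells and spores, and you might blame the software for missing them.

As rough guides for Bacillus on protein, 10% non-producers can cost a third of the yield, and 80% can stop measurable growth of both strains. Replace albumin with glutamate, grow the strains separately, and mix them just before imaging. If you must coculture on albumin, check it first, as experience differs between labs and mixtures of some species do fine. Try 0%, 20%, 50% and 80% red at two albumin levels, follow each until it plateaus, and use only conditions that support growth.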